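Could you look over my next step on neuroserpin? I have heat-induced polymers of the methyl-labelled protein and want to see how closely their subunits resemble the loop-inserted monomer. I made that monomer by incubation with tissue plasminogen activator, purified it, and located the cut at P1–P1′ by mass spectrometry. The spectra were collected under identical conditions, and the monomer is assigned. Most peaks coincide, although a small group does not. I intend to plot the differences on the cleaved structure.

Your reference is suitable, so make the plot. Trouble arises when a protease cuts earlier in the loop and shortens the strand entering sheet A. In antitrypsin, Glu-C does this and creates shifts that seem to belong to the polymer, which is why chymotrypsin is preferred there. Your enzyme cut the canonical bond, leaving the strand complete.

Carry the assignments across, beginning with the closest peaks, and plot Δδ = √[ΔδH² + (ΔδC/4)²] for each methyl. Treat the displaced group as a real change in local environment, though it cannot by itself establish how subunits connect.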